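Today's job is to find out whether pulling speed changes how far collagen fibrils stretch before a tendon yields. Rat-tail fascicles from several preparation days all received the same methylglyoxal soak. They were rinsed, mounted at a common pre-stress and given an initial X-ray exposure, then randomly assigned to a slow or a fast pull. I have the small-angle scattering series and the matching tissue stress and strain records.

Can I compare percentage strains here? That becomes misleading when the treatment being compared changes the starting period, as methylglyoxal can relative to buffer. A group that begins shorter then shows more strain even if it ends at the same D.

But all these fascicles had the same soak, and speed was assigned at random after the reference exposure. Any chemical shortening is common to both groups, and pulling speed cannot have changed a period recorded beforehand. Ordinary strain is the right measure.

I'll take each fascicle's initial period as D₀, list it in the summary table, and calculate 100 × (D − D₀)/D₀ for every frame. I'll locate tissue yield with a 0.2% strain offset and read the fibril strain there. The peaks at that point need a look, since a split peak calls for two Gaussians.

Then I'll compare fast with slow, including preparation day as a factor, and report the difference in fibril strain at yield with its confidence interval.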